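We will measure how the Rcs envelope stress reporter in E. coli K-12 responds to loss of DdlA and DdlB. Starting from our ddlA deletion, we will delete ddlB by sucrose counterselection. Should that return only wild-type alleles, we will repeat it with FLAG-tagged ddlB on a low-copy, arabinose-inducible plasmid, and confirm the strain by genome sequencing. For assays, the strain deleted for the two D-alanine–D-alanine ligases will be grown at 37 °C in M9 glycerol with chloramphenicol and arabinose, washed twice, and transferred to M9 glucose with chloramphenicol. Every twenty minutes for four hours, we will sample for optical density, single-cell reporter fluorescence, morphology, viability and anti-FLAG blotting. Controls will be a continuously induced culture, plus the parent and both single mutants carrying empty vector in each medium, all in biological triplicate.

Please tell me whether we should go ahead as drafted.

The construction looks sound. Losing both ligases should be lethal, so the first counterselection will probably return wild-type alleles, but the complementing plasmid provides for that, and sequencing should expose a retained copy or suppressor. The controls in each medium also cover reporter changes caused by the carbon source or chloramphenicol.

My concern is whether the cells will run short of ligase within four hours. Glucose stops new synthesis, but existing DdlB is probably stable and will disappear mainly by dilution. With doubling times of 60–80 minutes in M9 glucose, the experiment allows three or four doublings, leaving roughly 6–12% of the starting concentration.

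That could easily be enough. A cell needs a few million dipeptides per generation, or about a thousand per second, which one or two hundred enzymes could supply at five to ten turnovers per second. Even a low-copy plasmid may produce several thousand to ten thousand molecules when well induced. On these admittedly rough figures, shortage would begin after five or six doublings, with reporter expression and maturation adding further delay. The existing dipeptide pool should turn over within minutes and matters much less.

The risk is therefore a convincing decline on the FLAG blot alongside a flat reporter, suggesting that Rcs ignores ligase loss when wall synthesis was never limited. Normal morphology and viability would reveal the problem, but only after the full triplicate series had been spent.

I would build the strain as drafted, but hold the main assay until two things are settled. Use the lowest arabinose concentration that gives normal growth, shape and uniform baseline fluorescence in the preculture. Then follow one washed culture for eight to ten doublings, diluting into warm medium to keep it exponential, and center the twenty-minute sampling window on the first change in shape or growth.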